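Two versions of the gene parC can share one Mycoplasma bovirhinis cell, and primers made for the reference strain copy only one. A mutation in the other goes unread, so this cattle bacterium can appear more susceptible to antibiotics than it is.

Repeat-finding software can also deliver a partial answer that looks whole. Tuned to scattered elements and short units, it can leave long tandem arrays out of a genome's repeat total. Both tools cover a narrower category than their users suppose.

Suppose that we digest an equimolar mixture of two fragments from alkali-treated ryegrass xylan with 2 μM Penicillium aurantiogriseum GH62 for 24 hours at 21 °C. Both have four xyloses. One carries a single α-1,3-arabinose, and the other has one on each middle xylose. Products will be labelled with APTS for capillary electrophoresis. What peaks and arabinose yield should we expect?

One linkage appears here in two contexts, and a selective tool may act on only one, leaving the rest uncounted. The lone arabinose resembles the reference gene or scattered repeat, and the pair resembles what those searches omit. Expect xylotetraose plus an unshifted peak, and about a third of the total arabinose. The survivor could easily be mistaken for a longer, unbranched chain.

This prediction rests on a particular property of GH62: arabinose can resist it when a neighbouring xylose carries arabinose or methylglucuronic acid, although GH51 still cleaves it. Results are inconsistent between laboratories, so confirm it as follows.

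1. Record each branch's neighbours as well as its linkage.
2. Digest separate aliquots with GH62 and GH51, keeping a third undigested.
3. Use conversion of the singly branched fragment to confirm activity.
4. Look for a peak near 4.5 glucose units on a dextran scale that survives GH62. GH51 should move it to about 3.2, matching a xylotetraose standard.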